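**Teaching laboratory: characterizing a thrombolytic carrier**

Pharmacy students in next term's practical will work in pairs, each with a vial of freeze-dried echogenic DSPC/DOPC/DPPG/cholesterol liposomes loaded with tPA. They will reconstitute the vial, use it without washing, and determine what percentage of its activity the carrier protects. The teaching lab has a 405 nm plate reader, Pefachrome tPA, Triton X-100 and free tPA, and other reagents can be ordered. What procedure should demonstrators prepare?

Order active PAI-1 and build the session around it. Students will want to subtract intact activity from lysed activity, but shielded tPA in these liposomes still cleaves Pefachrome, so they would count it as external.

1. Adjust the liposomes and a free tPA control to matching concentrations of 3–5 µM in 20 mM HEPES, 130 mM NaCl, pH 7.4. Keep fibrin out, because it partly protects surface enzyme from inhibition.
2. Label four tubes per material, keeping volumes equal. Use A for buffer, B for PAI-1, C for Triton, and D for both. Tube B reveals what the inhibitor cannot reach.
3. Add Triton to 0.5% in C and D, and wait five minutes at room temperature. Then add a twofold molar excess of PAI-1 to B and D, and wait five more. Lysing first shows whether the resistant activity depends on intact liposomes.
4. Make a 40-fold dilution and then a dilution series in buffer containing 1 mg/mL BSA. This brings rates into range and limits adsorption.
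5. Start each well with 100 µL of sample and 100 µL of 2 mM Pefachrome tPA, and take the initial slope at 405 nm. A plasminogen-coupled readout would miss the shielded pool in intact particles.
6. Confirm that PAI-1 nearly abolishes activity in D and in free tPA. Otherwise, inhibition or lysis needs fixing before B can be interpreted.
7. Divide C by the free control's C/A to allow for Triton. How much lysis adds is inconsistent between labs, so every pair must check its vial. If corrected C clearly exceeds A, have them first try 100 × [1 − (A − B)/corrected C] and call it an unvalidated estimate.
8. In all other cases, have them report **100 × B/A** as shielded activity, expecting about 5–20%. A few percent of background matters at that level, so require 100 × D/C beside every answer.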